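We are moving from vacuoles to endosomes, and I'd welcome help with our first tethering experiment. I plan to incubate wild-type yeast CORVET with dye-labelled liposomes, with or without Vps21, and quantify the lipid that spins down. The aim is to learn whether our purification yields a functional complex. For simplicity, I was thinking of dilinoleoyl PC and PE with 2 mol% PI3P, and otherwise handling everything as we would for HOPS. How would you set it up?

A CORVET pellet reflects the liposomes as much as the quality of the complex. Efficient tethering takes a high PI3P content and a suitable set of other lipids together. Experience with HOPS is a poor guide, since HOPS accepts a much wider range of membranes. Your mixture falls short on both counts, and it could send you back to redo a purification that was fine.

Begin by raising PI3P to 10 mol%. That outperforms 1 or 5 mol%, though you shouldn't regard it as a sharp threshold.

Then build the complete vacuole-mimicking background, because dilinoleoyl PC/PE fails even when PI3P is high. Per 100 moles of lipid, your 10 of PI3P should be joined by 37.6 of dilinoleoyl PC, 18 of dilinoleoyl PE, 18 of soy PI, 4.4 of dilinoleoyl PS, 2 of dilinoleoyl PA, 8 of ergosterol, 1 of dipalmitoyl CDP-diacylglycerol and 1 of fluorescent PE. It remains unclear which additions are dispensable, so keep them all. Keep the dilinoleoyl chains too, as the palmitoyl-oleoyl equivalent doesn't work.

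Size the liposomes to 100 nm and attach prenylated, GTP-loaded Vps21 at one molecule per 1,000 lipids. Add 100 nM CORVET to 0.17 mM lipid and allow 10 minutes at 27 °C before spinning. Add a buffer-only control to your Vps21-free one, and credit the complex with Rab-dependent tethering only where it beats both.

If 2 mol% still appeals, run it against 10 mol% in the full background, with PC filling the gap. Draw on the same CORVET preparation, and replicate each level with both controls. You can keep 2 mol% if the two match and stand clearly above the controls. Take 10 mol% if it clearly wins. If both fail, look into lipid quality, Rab loading and CORVET integrity.

For the first experiment, order the whole set of lipids and use 10 mol% PI3P.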